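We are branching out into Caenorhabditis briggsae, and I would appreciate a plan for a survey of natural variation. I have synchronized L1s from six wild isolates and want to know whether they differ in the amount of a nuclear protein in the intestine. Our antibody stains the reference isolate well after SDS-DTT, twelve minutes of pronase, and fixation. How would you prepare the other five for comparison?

Most people would reuse the twelve minutes, but a resistant isolate could then masquerade as a low expresser. In C. elegans, apparently normal strains need 7–30 minutes, and occasionally even that fails. Those informal observations may not transfer to C. briggsae, so pilot all six.

Sample 1–2 µL from each digest every few minutes under a dissecting microscope. Halt each separately with serum-containing L-15 once broken pieces and loose cells begin accumulating, then wash and fix. Verify access with an antibody against a ubiquitous nuclear antigen, and never score an undigested, blank isolate as lacking your protein.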